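The receptor for the immune signal IL-12 has two chains. A mutant IL-12 can bind poorly to one of them in isolation and still bind well to cells carrying both, probably because the other chain captures it. The one-chain assay makes the attachment look feebler than it is.

Enzymologists face something comparable. An enzyme with its tail removed can be dead when purified alone and then given its partner, but active when produced alongside that partner, which probably shields it from aggregation. The mechanisms differ, but in both examples taking a system apart hides an ability that it has when assembled.

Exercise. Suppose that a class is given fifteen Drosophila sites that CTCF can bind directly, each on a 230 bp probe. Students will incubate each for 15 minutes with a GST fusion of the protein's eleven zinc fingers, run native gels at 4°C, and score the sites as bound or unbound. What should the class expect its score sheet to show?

Solution. The sites are defined by what CTCF binds, but the reagent is only a portion of CTCF. Like the single receptor chain, it may lack helpful contacts. Like the enzyme made alone, it may be in poor physical condition. Either would push the score downwards, so the class should expect shifts but cannot count on all fifteen, and may label real sites as unbound.

Analogy alone cannot establish this, but Drosophila CTCF's fingers are known to miss some sites that the complete protein shifts. Neither the reason nor the proportion is established.

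The class should record its blanks as inconclusive and screen with full-length GST-CTCF. No second protein is needed, since E. coli makes this fusion in active form. Confirm that it is intact, near 120 kDa, and begin with 0.2 µg, about 1.7 pmol, matching molarity in any comparison with the fingers. Include GST alone and an unrelated probe. Write "unbound" only for a probe that stays unshifted across a full-length titration that shifts a known site.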